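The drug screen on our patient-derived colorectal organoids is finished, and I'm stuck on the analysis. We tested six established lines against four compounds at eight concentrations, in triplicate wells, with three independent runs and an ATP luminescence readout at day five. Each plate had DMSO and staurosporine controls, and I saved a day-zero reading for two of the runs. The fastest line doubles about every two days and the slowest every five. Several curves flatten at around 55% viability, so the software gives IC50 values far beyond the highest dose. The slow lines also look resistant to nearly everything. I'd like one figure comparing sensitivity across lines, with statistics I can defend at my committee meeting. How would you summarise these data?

Use growth rate inhibition (GR) metrics, since slow growth mimics resistance and curves plateauing at 55% have no IC50. Calculate GR = 2^[log(treated/day zero)/log(DMSO/day zero)] − 1, where 1 means unaffected, 0 stasis and negative values cell loss.

Use the two runs with baselines, and check the third separately using estimated doubling times. Flag any line whose controls barely doubled, because GR becomes noisy.

Plot area over the GR curve across matched doses, with one panel per compound, lines ordered by doubling time and one point per run. Average the triplicates first, since runs are your replicates.

For each compound, fit an ANOVA with line and run, reporting Tukey-adjusted differences and confidence intervals. Two runs give limited power, so another with a baseline would help most.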